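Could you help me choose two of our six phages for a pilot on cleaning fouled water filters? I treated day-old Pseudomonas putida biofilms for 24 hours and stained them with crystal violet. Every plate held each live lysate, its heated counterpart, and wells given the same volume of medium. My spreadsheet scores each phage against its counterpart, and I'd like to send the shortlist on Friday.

Rescore before you rank. Heated lysate can build extra biofilm, so an apparent winner may simply have the most inflated denominator, and could even be encouraging fouling.

For each experiment, take blank-corrected means and calculate removal as 100 × (medium − live) / medium. Shortlist the two phages with the largest consistent removal. List each heated preparation separately, with its change calculated as 100 × (heated − medium) / medium.

Not every lab sees this effect, so inspect heated/medium for all six. Your original scores hold only where that ratio is about one.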